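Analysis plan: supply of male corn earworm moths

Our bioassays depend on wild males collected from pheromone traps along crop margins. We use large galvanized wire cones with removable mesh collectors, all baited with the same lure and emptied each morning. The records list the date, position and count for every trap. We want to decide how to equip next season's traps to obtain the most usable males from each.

The existing counts cannot reveal what these traps miss, because all are bare gray wire. Males appear to locate traps by brightness against foliage as well as by odor, even at night. We will therefore compare bare traps with brightened ones.

Half will have the cone and collector wrapped separately in white cheesecloth, using the same weave and layer count and leaving the entrance and funnel open. Each replicated block will contain both types with identical lures. Traps will rotate nightly through every position, and darkened cloth will be replaced.

The primary outcome will be each trap's catch divided by its block's total that night, which allows for changing moth abundance. A block that catches nothing contributes no share that night. We will report mean shares alongside raw counts and survival.

The benefit could range from less than half again as many males to several times as many. The evidence is limited and this variation is unexplained, so supply estimates will use our local result, recognizing that isolated traps may behave differently. We will adopt wrapping if it consistently yields more live males.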